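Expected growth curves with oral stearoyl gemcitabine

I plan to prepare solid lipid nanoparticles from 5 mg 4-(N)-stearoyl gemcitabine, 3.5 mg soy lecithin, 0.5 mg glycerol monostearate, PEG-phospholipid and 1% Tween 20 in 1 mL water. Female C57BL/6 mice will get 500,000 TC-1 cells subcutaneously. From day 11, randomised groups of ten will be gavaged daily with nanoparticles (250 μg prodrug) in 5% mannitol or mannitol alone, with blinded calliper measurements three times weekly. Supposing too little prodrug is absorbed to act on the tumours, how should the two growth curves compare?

If the treated tumours grew more slowly despite negligible drug exposure, the cause would have to be something that mannitol alone does not reproduce. The first candidate is the carrier. A 250 μg dose corresponds to about 50 μL of the preparation, containing roughly 175 μg lecithin, 25 μg glycerol monostearate and at most 0.5 mg Tween 20, plus a little PEG-phospholipid. The lipid is trivial beside the hundred or more milligrams of fat a mouse eats daily, and about 25 mg/kg of oral polysorbate is a modest exposure. Neither is likely to restrain an established subcutaneous tumour.

The second candidate is drug acting within the gut. Each dose contains about 125 μg of gemcitabine equivalent, roughly 6 mg/kg, and local release could injure the intestinal lining, reduce feeding and slow tumour growth indirectly. Calliper readings would not distinguish that from direct activity. However, the prodrug must leave the particles, undergo amide cleavage and enter cells before it does harm, and poor release or uptake would tend to limit gut injury too. Appreciably slowing a vigorous TC-1 tumour this way would probably require sustained undereating, with evident weight loss or diarrhoea. That makes body weight worth recording, but does not make separation of the curves the expected result.

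Under the stated supposition, the two curves should rise together from similar day 11 volumes and overlap within ordinary scatter, with similar growth rates and times to the size endpoint. The spread will widen as tumours enlarge, but there should be no consistent delay in the nanoparticle group. A clear, sustained delay in mice maintaining their weight would suggest that active drug was reaching the tumours after all.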